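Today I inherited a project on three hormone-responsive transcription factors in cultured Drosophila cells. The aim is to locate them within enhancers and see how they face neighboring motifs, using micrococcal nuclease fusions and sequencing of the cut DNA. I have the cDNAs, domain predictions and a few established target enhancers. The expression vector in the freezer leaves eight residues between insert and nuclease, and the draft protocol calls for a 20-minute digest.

I should not commit all three proteins to that vector. Eight residues may buy no precision, and a terminus held away from DNA might give no cleavage, which I could mistake for no binding. I will insert 3×FLAG and a few joining residues ahead of the nuclease, bringing the linker to about 33.

For facing, my useful choice is which end to tag. I will pick the one predicted to lie nearest DNA and consider swapping if both flanks get cut. Symmetry alone will not tell me that a factor binds both ways.

The digest needs changing too. Sites and direction will come from about 30 seconds, with direction read at strand-aligned motifs passing p < 0.001, after depth scaling and subtraction of free nuclear nuclease. Late peaks lacking good motifs could be incidental cuts near occupied enhancers, and subtraction would not rule that out. They will need separate validation.

These defaults rest on limited yeast evidence, so I will pilot each fusion in fly cells and compare our established enhancers with random regions before scaling up.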